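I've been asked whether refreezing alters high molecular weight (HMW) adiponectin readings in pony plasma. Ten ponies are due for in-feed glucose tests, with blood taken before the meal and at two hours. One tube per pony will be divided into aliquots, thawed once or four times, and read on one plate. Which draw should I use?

I'm measuring one fraction of a hormone whose total looks steady after meals, and an unresponsive remainder can hide a fraction's change. Gene editing of injected DNA looks weak in whole zebrafish embryos, probably because unedited copies outside the nuclei dilute it. Indeed, the glucose meal raises HMW by about 20–50%, so resting measurements need pre-meal blood.

To mislead me, though, that rise must differ between the things compared, or be mistaken for a resting level. My comparison is between aliquots of one tube, which share whatever the meal did. I'll use whichever draw leaves more spare plasma, and express each four-thaw reading as a percentage of its once-thawed partner.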